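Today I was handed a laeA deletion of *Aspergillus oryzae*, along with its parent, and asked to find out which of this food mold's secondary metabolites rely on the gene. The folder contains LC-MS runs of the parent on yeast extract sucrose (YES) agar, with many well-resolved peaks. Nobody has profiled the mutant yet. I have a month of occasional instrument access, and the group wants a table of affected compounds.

Each peak will come from a pathway responding to both genotype and nutrients, so a generous medium might keep it running without LaeA. That happens in *A. niger*, where asperrubrol, atromentin and JBIR86 need LaeA on Czapek yeast autolysate (CYA) agar but get made without it on YES. Those crowded chromatograms therefore don't tell me whether YES will expose my mutant's defect.

I can't assume CYA is right here either, since evidence beyond *A. niger* is thin. I'll pilot both strains on both agars, with replicate plates, matched harvests and identical extractions. Within each medium, I'll divide mutant peak area by parent peak area and list mutant-only peaks separately. The main experiment goes on whichever medium lets the parent produce well while still needing LaeA.

My table will have a column for each medium. Compounds missing from both strains get marked untested, and any expected loss that doesn't appear gets another try on something leaner. I'll also request an independent deletion to confirm hits and record pH in case the effects are indirect.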